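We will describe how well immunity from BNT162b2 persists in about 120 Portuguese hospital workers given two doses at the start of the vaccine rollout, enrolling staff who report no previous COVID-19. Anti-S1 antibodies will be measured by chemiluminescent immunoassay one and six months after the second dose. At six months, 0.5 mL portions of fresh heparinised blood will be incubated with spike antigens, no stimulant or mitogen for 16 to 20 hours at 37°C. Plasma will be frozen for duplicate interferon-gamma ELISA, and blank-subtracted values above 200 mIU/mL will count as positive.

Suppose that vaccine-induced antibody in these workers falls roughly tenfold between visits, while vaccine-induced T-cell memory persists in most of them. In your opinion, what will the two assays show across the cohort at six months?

I start by asking what separates the two visits besides time. Hospital workers can be infected without noticing, and neither spike assay distinguishes infection from vaccination. That error wouldn't cancel within a person, because infection between visits lifts only the later sample. Still, to erase a tenfold median fall or create a T-cell-positive majority, it would have to affect a large share of the cohort. Among vaccinated staff with no reported COVID-19 at that stage of the pandemic, my rough estimate is 5 to 15%. That would add some high responders while moving the median little. Anti-nucleocapsid testing would flag many of them.

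Then I consider whether the blank really matches the stimulated tube. Both contain the same person's blood, with the same heparin, incubation and freezing, so background interferon-gamma should subtract well. Differences in lymphocyte count between people don't cancel, but in healthy workers they mostly add spread, and the mitogen tube exposes unresponsive samples. Fresh whole blood also retains the antigen-presenting cells needed for an overnight recall response.

Finally, I wonder whether persisting memory could fall below 200 mIU/mL. In some people it will, since overnight secretion captures only part of T-cell memory. But typical responses after two mRNA doses are, roughly, several hundred mIU/mL or more in this kind of assay, so I would expect the cutoff to miss a minority.

At six months, I expect anti-S1 levels around a tenth of their one-month values, with nearly everyone still seropositive because the peak lies so far above the cutoff. Most workers should also be interferon-gamma positive, with a wide spread, some negatives and only a loose correlation with antibody. The assays should thus show waning antibody alongside detectable T-cell memory, although a single cellular measurement cannot tell you whether that response has also declined.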